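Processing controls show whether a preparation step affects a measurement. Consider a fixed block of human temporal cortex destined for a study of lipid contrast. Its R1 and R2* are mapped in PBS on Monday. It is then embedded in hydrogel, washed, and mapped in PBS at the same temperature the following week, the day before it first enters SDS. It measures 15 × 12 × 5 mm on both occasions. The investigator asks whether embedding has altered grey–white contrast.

A direct comparison of the two scans answers this question. Such comparisons become misleading after SDS clearing, when a block may have expanded to as much as three times its volume. Water then dilutes the remaining tissue components, and an additional scan at restored size, in 47.5% 2,2′-thiodiethanol, is needed to interpret the loss. This block has not yet met SDS, and its dimensions are unchanged, so it needs no shrinking or dilution correction.

Register the maps and draw the same grey and white matter regions on each, avoiding voxels that straddle a boundary. For each rate, subtract the grey matter mean from the white matter mean to obtain the contrast C. The fraction lost on embedding is 1 − C(embedded)/C(baseline). Judge that value against the variation between repeated scans.

Embedding alone usually changes the rates little, so expect a fraction near zero. If it falls within the scanner's repeatability, report that embedding had no detectable effect on contrast.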